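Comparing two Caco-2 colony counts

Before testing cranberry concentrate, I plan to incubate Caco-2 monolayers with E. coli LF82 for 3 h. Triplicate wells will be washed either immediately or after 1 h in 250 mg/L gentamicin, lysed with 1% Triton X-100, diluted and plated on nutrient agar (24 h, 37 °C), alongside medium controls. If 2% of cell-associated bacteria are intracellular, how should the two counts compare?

Your immediately washed wells count surface-bound plus intracellular bacteria, while the gentamicin wells count only those sheltered inside cells. The ratio is trustworthy provided that the two populations are recovered about equally well.

Triton could in principle kill some bacteria during lysis. An equal fractional loss would cancel in the ratio, though it would not cancel if bacteria emerging from cells were more fragile. However, the outer membrane of E. coli makes it very tolerant of this nonionic detergent, and brief exposure to 1% is routine for recovering LF82. Halving your ratio would require the selective death of half the intracellular bacteria, which is unlikely if you dilute and plate promptly.

The gentamicin and the extra hour apply to only one set, so their effects cannot cancel. Survival of just 2% of extracellular bacteria would roughly double that count, but 250 mg/L is far above the inhibitory concentration for susceptible E. coli such as LF82, and should leave far fewer survivors. Gentamicin also enters epithelial cells slowly, so intracellular killing should be small over one hour. LF82 can multiply inside cells, but much more slowly than in broth, so the extra hour should cause only a modest shift beside the difference you expect.

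The gentamicin-treated wells should therefore give about 2% of the count from the immediately washed wells, which is roughly 50-fold or 1.7 log units lower. For example, 1,000,000 CFU per well without gentamicin would correspond to about 20,000 with it, with the difference representing surface-bound bacteria. Uninoculated medium controls should give no colonies. Your plan can stand, with the gentamicin lysates plated one to two tenfold steps less dilute.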